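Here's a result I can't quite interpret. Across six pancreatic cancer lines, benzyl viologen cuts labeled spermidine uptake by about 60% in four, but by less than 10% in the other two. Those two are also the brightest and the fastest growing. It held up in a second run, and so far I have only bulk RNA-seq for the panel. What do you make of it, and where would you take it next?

My best bet is that those two lines have so much transport capacity that your assay underestimates inhibition. Fast growth raises polyamine demand, and if labeling has plateaued, even partly blocked cells can reach the same endpoint. A viologen-insensitive route is the next possibility, followed by macropinocytosis, which is common in KRAS-mutant pancreatic cells.

Check for detector saturation, then compare both lines with two sensitive ones at matched confluence:

- Measure uptake of about 1 µM probe at 5, 15, 30 and 60 minutes, then titrate benzyl viologen from 10 µM to 1 mM within the linear window. Restored inhibition points to assay conditions.
- Add 100-fold excess unlabeled spermidine, or the competing substrate MGBG (10 µM, 30-minute pretreatment), and check viability. Competition despite continued viologen resistance supports a saturable route that the drug misses.
- If competition fails, test surface binding at 4°C and macropinocytosis with 70 kDa dextran and 25 to 50 µM EIPA.

If you label in serum, use heat-inactivated serum to limit probe oxidation.

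Use the RNA-seq to shortlist candidates, starting with ATP13A3, ATP13A2, ATP13A4, SLC3A2 and SLC22A1 to SLC22A3. Two lines against four won't support much discovery, and antizyme regulation is largely invisible in transcript counts. Resistance need not mean a different transporter, since benzyl viologen may act on an upstream step that varies between cell types, though that is unproven.

If resistance survives these checks, knock out ATP13A3 first, given its established role in pancreatic cancer polyamine uptake. Confirm with isotope-labeled spermidine before committing to a screen, since the dye can change the entry route.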